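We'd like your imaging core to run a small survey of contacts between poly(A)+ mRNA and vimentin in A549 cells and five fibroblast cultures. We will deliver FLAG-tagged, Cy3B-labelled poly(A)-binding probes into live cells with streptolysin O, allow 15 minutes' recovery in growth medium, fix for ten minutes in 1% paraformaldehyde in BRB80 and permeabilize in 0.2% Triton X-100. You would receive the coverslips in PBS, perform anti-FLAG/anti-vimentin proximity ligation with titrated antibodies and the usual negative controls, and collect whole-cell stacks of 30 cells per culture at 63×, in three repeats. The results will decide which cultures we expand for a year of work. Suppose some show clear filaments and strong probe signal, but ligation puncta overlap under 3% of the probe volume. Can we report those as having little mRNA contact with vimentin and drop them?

Clear filaments and strong Cy3B tell me that vimentin and probe are present, which argues against failed delivery or wholesale extraction. Titration and negative controls deal with spurious puncta, but they say little about missing ones. Thirty cells in three repeats should give a reasonable estimate, although a systematic loss would repeat just as well. Streptolysin O and the short recovery could disturb the cells, but I have no particular reason to think they would selectively abolish these contacts.

The 3% is harder to interpret. Ligation detects only a fraction of neighbouring pairs, and overlap depends on punctum size and thresholding, so it is not the percentage of mRNA touching vimentin. It could still rank cultures, provided contacts survive and are detected about equally in each.

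That sends me back to what happens before the coverslips reach me. Ten minutes in 1% paraformaldehyde is a light fixation, and BRB80 is a buffer designed for microtubules. Vimentin preservation and epitope access can depend strongly on the fixative. Fine filaments or loosely attached mRNA could be lost in Triton and the long ligation procedure while thick bundles and plenty of probe remain. The images would look good, and cultures with finer networks might score low for reasons unrelated to contact in life. I don't know that this happens here, but none of the planned controls would reveal it.

The cheapest test is to fix sister coverslips differently after the same probe delivery. Cold methanol generally displays vimentin well and works by a different mechanism. It can lose RNA or probe too, so I would judge ligation relative to the retained Cy3B signal. A marked rise or a changed ranking would implicate preparation, whereas agreement would make a low ranking much more credible.

I am confident that the proposed result alone would not justify dropping a culture, though I can't predict whether the ranking will change. I would report it as low ligation signal under this fixation, add methanol-fixed sister coverslips to the first repeat, and drop only cultures that remain low relative to the others under both preparations.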